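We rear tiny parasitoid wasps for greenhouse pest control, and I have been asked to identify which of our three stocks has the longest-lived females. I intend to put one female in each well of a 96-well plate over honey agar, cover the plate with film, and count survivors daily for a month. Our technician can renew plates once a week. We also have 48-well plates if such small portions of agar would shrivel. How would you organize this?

I would ask your technician for three sessions a week, even if that means fewer plates. Sealed agar can make a well too wet long before the food shrivels. In fruit flies, condensed droplets appear to cause accidental deaths, with some strains much more vulnerable than others. You could end up selecting the stock that best tolerates wet walls. Leave the 48-well plates aside, because extra room does not rescue flies and may harm older ones.

Pour about 170 µL per well, let it cool until the surface is dry, and then apply the film. Renew plates every 2–3 days for all stocks, aspirating each wasp through a small cross-shaped slit into the same position. Check that the slits close tightly enough to prevent escapes, and avoid uneven heating from lamps.

The explanation is unproven even in flies, so test it in your wasps. Keep replicate weekly plates and your usual vials alongside for the whole month. Note droplets and stuck bodies, and be suspicious of any stock advantage that fades with frequent renewal.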